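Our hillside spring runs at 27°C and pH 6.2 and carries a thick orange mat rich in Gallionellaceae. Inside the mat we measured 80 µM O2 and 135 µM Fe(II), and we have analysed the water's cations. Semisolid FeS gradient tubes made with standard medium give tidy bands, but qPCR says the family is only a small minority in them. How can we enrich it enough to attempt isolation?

Those bands get much less oxygen and iron than your mat. Simply switching to liquid would let cells settle with their oxides onto nearly anoxic FeS, so build them a ledge. On a plain agarose base, cast a slanted FeS plug that leaves part of the base uncovered. Add 4 mL of agarose-free medium per 10 mL tube, copying the spring's major ions, and keep an air headspace. Using sterile tubes, vary plug size or liquid depth until the ledge approaches 80 µM O2 and 135 µM Fe(II). Then inoculate diluted mat and harvest from that ledge.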